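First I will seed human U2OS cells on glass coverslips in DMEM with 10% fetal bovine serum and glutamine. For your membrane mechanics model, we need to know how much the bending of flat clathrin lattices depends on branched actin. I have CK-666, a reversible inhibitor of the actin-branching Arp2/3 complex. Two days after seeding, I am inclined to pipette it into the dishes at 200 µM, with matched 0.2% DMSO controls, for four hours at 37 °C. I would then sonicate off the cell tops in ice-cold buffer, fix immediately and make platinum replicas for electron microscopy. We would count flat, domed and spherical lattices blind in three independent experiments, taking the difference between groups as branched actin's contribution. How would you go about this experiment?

Because CK-666 is reversible, branches could regrow once it is removed. You unroof in ice-cold buffer and fix immediately, though, so assembly is slowed and the soluble actin and Arp2/3 are washed away. Recovery should be negligible. Sonication may tear off some spherical lattices, but both groups receive the same handling, and matched DMSO and blind counting cover solvent and scoring effects.

The subtraction is more demanding, since it equals branched actin's contribution only if branching actually stops. CK-666 stabilises inactive Arp2/3, and 200 µM is well above the low micromolar concentrations that half-inhibit purified complex. Could serum soak it up? Ten percent serum supplies roughly 40 µM albumin, so one or two binding sites per molecule could lower the free dose, but would hardly exhaust it.

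Serum also acts on the cells, however. Its growth factors and lipids stimulate the pathways that activate Arp2/3, pushing the complex towards the very state that the drug opposes. Meanwhile, inhibition elsewhere in the cell frees actin monomers for whichever sites remain active. Lattice edges concentrate activators such as N-WASP, so some branching could persist there even after lamellipodia collapse. Four hours would allow old networks to turn over, but would not stop that continuing nucleation. If a few branches suffice to bend a lattice, you risk measuring a small difference and giving the model far too little dependence on actin.

I would therefore rinse the cells and give the four-hour CK-666 and DMSO treatments in serum-free medium, so that any effect of serum withdrawal on the lattices is shared and your estimate applies to that condition. Then score branched actin beside the lattices in the same replicas, and treat the shape difference as a lower bound unless those branches have largely disappeared. I am only moderately sure that serum would leave substantial branching in your cells, but quite sure that the model should not assume complete inhibition without that check.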